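When is a pellet's weight a poor measure of yield? Calcium added to a mild seaweed extract precipitates the gelling agent alginate, but brings down other substances too. Weighing it all exaggerates the alginate, so chemists analyse its sugars. Any indiscriminate total can flatter the ingredient it is named after.

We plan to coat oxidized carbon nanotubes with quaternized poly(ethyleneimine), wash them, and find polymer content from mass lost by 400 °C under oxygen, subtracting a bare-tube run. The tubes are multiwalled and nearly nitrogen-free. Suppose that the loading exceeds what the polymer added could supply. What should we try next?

This plan also credits a whole mass change to one substance, so anything else that leaves will swell the answer.

| Seaweed | Nanotubes |
|---|---|
| Pellet weight | Mass lost |
| Alginate | Polymer |
| Other precipitated matter | Burnt tube carbon |
| Characteristic sugars | Nitrogen |

Unlike the pellet's impurities, the extra contribution here probably arises from an interaction, so running each ingredient separately won't help. Coated tubes appear to burn with their coating at temperatures that bare tubes survive, which can inflate the loading two- to threefold.

Try CHN elemental analysis next. Submit washed, thoroughly dried coated tubes, the starting tubes and the exact quaternized polymer. From their nitrogen percentages, calculate polymer wt% = 100 × (N_coated − N_tubes)/(N_polymer − N_tubes), checking that the nitrogen gain clearly exceeds replicate scatter.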